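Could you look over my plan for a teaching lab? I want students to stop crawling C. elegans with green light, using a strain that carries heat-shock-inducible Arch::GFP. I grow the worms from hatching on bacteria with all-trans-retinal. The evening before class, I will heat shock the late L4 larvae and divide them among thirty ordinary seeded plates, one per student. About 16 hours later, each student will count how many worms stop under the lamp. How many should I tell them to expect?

Feeding retinal beforehand seems sufficient, but expect essentially no paralysis. Free retinal appears to run short within about 6 hours of withdrawal, while induced Arch needs about 12 hours to become fully effective. The protein will glow but lack its cofactor.

Seed all thirty plates with bacteria containing 500 µM retinal, and let the worms recover on them at 20°C in the dark. Most should then stop. The depletion time is inferred from behavior, so rehearse with one plate of each kind. Three hours of retinal feeding should rescue most nonresponders.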